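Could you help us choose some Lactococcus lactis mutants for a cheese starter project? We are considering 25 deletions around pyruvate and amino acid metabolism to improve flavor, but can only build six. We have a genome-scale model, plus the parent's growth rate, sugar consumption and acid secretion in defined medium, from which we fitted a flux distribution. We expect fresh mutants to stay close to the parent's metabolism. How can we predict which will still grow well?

The main decision is how to measure "close." Linear and quadratic MOMA sum differences in fluxes, but multiplying a reaction's coefficients by any factor divides its flux by that factor. Two chemically identical models can therefore disagree about whether your mutant lives. I would use Minimization of Metabolites Balance (MiMBl), which compares metabolite production rates, where the factor cancels.

1. Replace each reversible reaction with nonnegative forward and backward reactions, both in the stoichiometric matrix S and in your parent fluxes w.
2. Write the turnover of every intracellular metabolite as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Retain NADH, ATP and other cofactors, since they help constrain the answer.
3. For each mutant, minimize Σₘ(pₘ + nₘ), where pₘ and nₘ are nonnegative and tₘ(v) − pₘ + nₘ = tₘ(w). Require Sv = 0, your flux bounds, and zero flux through the disabled reactions.
4. Lock in that optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero wᵢ. This only settles ties, because it overlooks new routes and flux magnitudes. Take the biomass flux as growth.

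Before picking your six, make four checks.

- Multiply several internal equations by 100, dividing their bounds and parent fluxes to match. The distance and growth should be the same.
- Look for reactions running both ways at once, which creates false turnover. Add binary direction variables if needed.
- Find the lowest and highest growth at the optimal distance. A wide gap means that the prediction is unresolved.
- Rerun with other parent distributions that fit equally well. Give this check the most time, because sugar and acid rates rarely fix internal fluxes, and a sizable minority of predictions may move. Add carbon-13 constraints if you can.

The independence from scaling is proven, but evidence of accuracy is limited and comes from yeast. Compare predictions with any mutants already in your freezer, and run growth-maximizing flux balance analysis as a second opinion.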